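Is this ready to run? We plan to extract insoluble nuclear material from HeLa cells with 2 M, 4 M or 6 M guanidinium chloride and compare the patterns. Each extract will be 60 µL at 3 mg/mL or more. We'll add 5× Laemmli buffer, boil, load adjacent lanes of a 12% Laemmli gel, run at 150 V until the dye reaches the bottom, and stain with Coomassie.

Most people would ask whether you have enough protein for Coomassie, but 3 mg/mL is ample.

I'd look instead at what travels into the wells with it: a lot of salt, in different amounts, and of a kind that reacts with the gel system. Neighbouring lanes with unequal salt tend to run unequally. A solid forming at the entrance also obstructs the run, although it needn't have trapped everything you want.

In your case guanidinium will precipitate dodecyl sulfate and disturb stacking. You could mistake the distortion for a difference between extractions, or see the plugged wells and bin the gel. Enough protein probably enters early, leaving the deposit behind.

So it isn't quite ready, but you can get resolved lanes without cleanup by working at about 3 M throughout. Add 12 µL of 8 M guanidinium chloride to the 2 M extract, 20 µL of water to the 4 M, and 60 µL of water to the 6 M. Allow for those dilutions when matching loads. Mix four volumes with one of 5× buffer, boil and load promptly.

Start at 80 V. Wait for both precipitate in the wells and dye in the stacking gel, because flushing sooner risks rinsing out your sample. Then turn off the power, flush every well, put fresh running buffer in the gel compartment and complete the run.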